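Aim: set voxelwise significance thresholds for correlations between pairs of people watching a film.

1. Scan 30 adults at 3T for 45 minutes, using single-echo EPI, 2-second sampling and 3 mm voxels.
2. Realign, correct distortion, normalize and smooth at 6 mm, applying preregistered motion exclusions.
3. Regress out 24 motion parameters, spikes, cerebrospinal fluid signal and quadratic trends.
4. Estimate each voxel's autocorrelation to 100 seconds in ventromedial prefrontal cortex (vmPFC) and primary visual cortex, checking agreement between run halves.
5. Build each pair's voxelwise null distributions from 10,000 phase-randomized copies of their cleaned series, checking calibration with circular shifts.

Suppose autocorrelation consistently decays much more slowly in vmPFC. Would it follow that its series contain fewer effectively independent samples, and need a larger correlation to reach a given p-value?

The quantity I need to follow is the variance of the correlation between two unrelated series. It is approximately the product of their autocorrelations, summed over all lags and divided by the number of time points, here 1,350. When both people have slowly decaying autocorrelation, that sum grows and the null distribution widens. As a rough illustration with exponential decay, lag-one values of 0.3 in both people give about 1,130 effective samples, whereas 0.8 gives about 300. The two-sided 5% threshold rises from roughly 0.06 to 0.11.

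I wonder what acquisition and cleaning contribute. The vmPFC lies beside air-filled sinuses, so single-echo EPI suffers dropout there, which distortion correction cannot restore. Weak signal raises the share of thermal noise, but that would shorten autocorrelation. Breathing and residual motion could lengthen it, and spatial smoothing could too, by averaging away white noise. These effects would trouble a claim about neural timescales. However, the question concerns the measured series, and slow fluctuations widen the null whatever their origin.

Nuisance regression also reshapes the spectrum and uses some degrees of freedom, but both the autocorrelation and the surrogates come from the cleaned data, so they largely reflect this. Phase randomization preserves each spectrum while spreading brief events across the run, which could misrepresent the tails for bursty signals. Circular shifts retain those bursts and provide a suitable check, while agreement between halves guards against a passing disturbance.

Finally, one slow series paired with a nearly white one would produce little inflation, and oscillations at different frequencies could cancel in the sum. Neither is a persuasive objection when matching voxels are compared and the slower decay is consistent across people.

I am therefore confident that the inference holds: the vmPFC series contain fewer effectively independent samples and will generally need a larger correlation to reach the same p-value. The risk of being misled is low, and I would go ahead with the pair-specific thresholds as planned.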